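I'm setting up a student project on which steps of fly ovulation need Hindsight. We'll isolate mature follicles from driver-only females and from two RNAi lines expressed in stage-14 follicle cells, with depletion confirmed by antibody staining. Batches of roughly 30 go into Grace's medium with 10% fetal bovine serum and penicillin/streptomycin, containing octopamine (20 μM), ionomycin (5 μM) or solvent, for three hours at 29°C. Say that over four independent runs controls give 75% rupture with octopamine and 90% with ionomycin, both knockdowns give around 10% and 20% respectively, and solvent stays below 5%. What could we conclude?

Consider what a knockdown follicle cell experiences once it enters the dish. Octopamine has to bind a receptor and engage the cell's signalling machinery to raise calcium. Ionomycin simply enters its membranes and carries calcium down the gradient from the medium and internal stores. Could it fail to do that in the knockdowns? Serum binds some ionomycin, but 90% control rupture shows that enough remains. Both RNAi lines would need to gain enough calcium clearance to resist three hours of ionophore in a medium containing millimolar calcium. That is unlikely, and calcium imaging would be confirmation rather than a prerequisite.

I would also ask whether the cell is still healthy and mature when tested. Dissection and transfer can damage follicles, but solvent rupture below 5% and strong control responses argue against a general handling problem. Depletion at stage 14 leaves earlier development largely alone. The cells may fail to finish acquiring their rupture machinery, but that would be part of Hindsight's role, provided you select follicles by the same morphological criteria.

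You could conclude that Hindsight is required in stage-14 follicle cells for efficient rupture, and that at least one requirement lies downstream of, or parallel to, the calcium rise. Agreement between two lines with confirmed depletion supports that well. You could not conclude that octopamine reception is normal, because a later block would hide an earlier one, and the rise from 10% to 20% is too little to establish one. Mmp2 expression and posterior gelatinase activity would be good next measurements, with octopamine-evoked calcium imaging to test the earlier step.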